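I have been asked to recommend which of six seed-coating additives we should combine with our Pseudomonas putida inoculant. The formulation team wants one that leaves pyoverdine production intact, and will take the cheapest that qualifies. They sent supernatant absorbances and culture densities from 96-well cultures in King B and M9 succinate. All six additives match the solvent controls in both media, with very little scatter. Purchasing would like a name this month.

Pyoverdine output depends partly on oxygen, and even shaken wells can run short of it. If these controls were already held back, an inhibitor could look harmless. Two media don't reassure me, because both sat in the same kind of vessel. Choosing on price now could mean buying something that removes a quarter, or even most, of production under better aeration.

Before recommending anything, I'll retest all six at the highest screened dose that permits normal growth, using 5 mL of M9 succinate in 50 mL flasks at 180 rpm. Plates will run alongside with the same inoculum, medium, solvent and temperature. Each format gets its own solvent controls and three biological replicates, sampled at comparable growth phases.

I'll subtract compound-only blanks from supernatant A405, divide by density, and calculate treated/control ratios with confidence intervals. Additives qualify if their intervals exclude a meaningful loss in both formats. Any that respond in only one need a dose response there, covering our intended dose.

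Evidence for this masking comes from another species, so our flasks must show whether it applies.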